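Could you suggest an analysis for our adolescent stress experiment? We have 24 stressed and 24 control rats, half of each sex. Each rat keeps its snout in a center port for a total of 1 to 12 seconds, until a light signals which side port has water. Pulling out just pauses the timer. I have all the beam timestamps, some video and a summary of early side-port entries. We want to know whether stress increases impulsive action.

Start from the timestamps. Your summary misses responses that rats begin and then cancel, which are usually several times more frequent and can reveal differences that early entries miss.

1. Blind to group, inspect withdrawal durations and set cutoffs for flicker and disengagement. Check the video so that you keep real, brief withdrawals.
2. Score a pre-cue withdrawal and quick return, without a side visit, as a premature initiation. Score a pre-cue side entry as a false alarm. Make both main outcomes.
3. Exclude correction trials, then divide each rat's counts by its trials, allowing multiple events per trial.
4. Analyze short and long holds separately, since easy trials dilute effects. Fix the boundary beforehand, perhaps at four seconds.
5. Test stress, hold length and their interaction, accounting for sex and repeated measures. Check for extreme rats, and compare completed trials and mean reaction times for motivational or motor differences.

Report both outcomes. Initiations are not proven always to be more sensitive, and separating them from hyperactivity requires an independent activity measure.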